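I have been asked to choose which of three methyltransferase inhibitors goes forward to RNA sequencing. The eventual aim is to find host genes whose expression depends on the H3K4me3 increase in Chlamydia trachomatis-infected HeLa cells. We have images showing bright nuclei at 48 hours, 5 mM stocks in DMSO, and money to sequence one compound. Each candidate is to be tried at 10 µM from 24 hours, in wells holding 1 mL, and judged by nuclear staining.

Ordinarily I would make up each inhibitor in new medium and swap it in, but that feed alone removes part of the late hypermethylation. A refed DMSO control would keep the comparison fair while concealing the loss. I would be ranking candidates over a narrowed range, then paying to sequence a weakened phenotype.

So the cells will keep their medium. The stock volume is well volume × final concentration / (stock concentration − final concentration), or 1,000 × 10 / (5,000 − 10), which is 2.0 µL. I will draw about 100 µL from each well, mix in the stock, put it back and rock the plate. DMSO wells get identical handling.

Alongside the candidates and DMSO, I need wells left entirely alone and wells given only new medium. Six conditions, infected and mock, in triplicate make 36 wells. If a candidate can only be delivered by replacement, it gets its own refed DMSO control, the undisturbed wells stay, and I cannot rank its raw drop directly against the others.

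At 48 hours I will quantify each nucleus, excluding the DAPI-positive inclusions. Because only some cells respond, I want both intensities and the percentage above twice the uninfected mean for that condition.

Before picking a winner, I must see hypermethylation in the undisturbed infection. Its distance from the refed wells gives the cost of feeding, and its agreement with DMSO tells me whether dosing preserved the phenotype. That check matters because the advantage of dosing this way is inferred rather than established. Only then will I compare candidates with DMSO.

I will also measure inclusion fluorescence. An inhibitor that stunts the bacteria could lower the mark indirectly and fill our gene list with the effects of a lighter infection. The sequencing cultures will use the same density, medium volume and feeding schedule as this plate.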